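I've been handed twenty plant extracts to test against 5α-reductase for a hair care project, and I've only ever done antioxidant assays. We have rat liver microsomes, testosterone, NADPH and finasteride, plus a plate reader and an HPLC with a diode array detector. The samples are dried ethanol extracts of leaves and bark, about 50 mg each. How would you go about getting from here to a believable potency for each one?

I would measure testosterone loss by HPLC, screen at two concentrations, then determine IC50 values for the active extracts. Following NADPH in the plate reader is unreliable because extracts absorb at 340 nm and microsomes consume NADPH by other routes.

Dissolve about 10 mg of each extract in DMSO at 20 mg/mL and spin it. Start with 500 µL reactions containing 40 mM phosphate at pH 6.5, 1 mM DTT, 20 µM testosterone and 0.2 mg/mL microsomal protein, keeping solvent constant and below 2%. Preincubate with extract for ten minutes at 37 °C, then add fresh NADPH to 0.5 mM. Before testing extracts, vary protein and time (10–60 minutes) until about 30% of the testosterone disappears, which is measurable but still roughly linear. Female rat microsomes are considerably more active than male.

Stop with an equal volume of cold acetonitrile containing an internal standard such as propylparaben, spin, and inject 20 µL onto a C18 column. Try 65% methanol at 1 mL/min, detecting at 245 nm. Every run needs time-zero, no-NADPH, solvent and finasteride controls. Finasteride at 1–10 µM should block nearly all the loss. If it doesn't, suspect P450 metabolism and count only the finasteride-sensitive portion. Give each extract its own time-zero sample, because a coeluting peak looks like inhibition.

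Screen in duplicate at 20 and 200 µg/mL, reporting those that never reach 50% inhibition as having an IC50 above 200 µg/mL. For the rest, run eight threefold dilutions on three days and report IC50 values with confidence intervals alongside finasteride's. If the differences are too noisy, outsource LC-MS measurement of dihydrotestosterone and androstanediols.

Tannins are your likeliest false positive, especially in bark, so retest the best extracts after polyvinylpolypyrrolidone treatment. Lost activity suggests polyphenols, which often bind proteins nonspecifically. Rat liver also contains mainly the type 1 enzyme, so confirm your leaders against human type 2, the main target in pattern hair loss.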